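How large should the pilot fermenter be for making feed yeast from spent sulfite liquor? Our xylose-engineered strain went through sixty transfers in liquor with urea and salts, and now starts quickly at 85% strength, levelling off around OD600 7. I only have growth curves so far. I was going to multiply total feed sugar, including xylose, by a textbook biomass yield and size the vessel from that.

Measure residual xylose before sizing anything. It is consumed last, so lines passaged only on urea and salts can become tolerant while stopping short of it, which would inflate your projected output. If it remains, evolve again with most lines on 10 g/L yeast extract, restarting at OD600 0.1 or less, so they grow through the xylose phase. Then screen isolates in concentrated liquor with urea and salts, where only some will perform, ranking by leftover xylose and biomass. Evidence for this fix is limited, so size the vessel from the winner's measured yield and rate.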